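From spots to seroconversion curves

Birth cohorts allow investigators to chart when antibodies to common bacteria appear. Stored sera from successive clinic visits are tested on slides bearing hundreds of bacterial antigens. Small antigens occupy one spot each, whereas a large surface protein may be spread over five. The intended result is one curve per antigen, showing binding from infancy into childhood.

Imagine that one of those five spots is intense at the first visit and never changes, while the other four each climb by one log unit without overtaking it. A curve drawn from the maximum is horizontal, and the unchanging identity of the top spot makes it seem trustworthy. The mean rises by 0.8 log units.

To find such cases, correlate each pair of fragments across visits within each child, using normalised log signals. Average across pairs and children, and flag reactive proteins that agree no better than background ones. Then plot their fragments and check the raw values for saturation.

If a flat leader sits above moving fragments, draw the curve from the mean of all the log signals at every visit. Include the leader, whose binding may be entirely real. If the curve still barely moves, display the leader and the others separately as well.

This behaviour has been documented only narrowly, so confirm it protein by protein. The maximum still serves when fragments run in parallel or only one unsaturated fragment responds.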